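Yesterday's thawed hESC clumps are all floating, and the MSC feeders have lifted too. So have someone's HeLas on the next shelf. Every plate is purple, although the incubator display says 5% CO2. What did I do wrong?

Probably nothing. Purple medium across everyone's plates means it has gone alkaline, almost certainly from low CO2, whatever the display says.

- Check the cylinder, valves, tubing and door seal first, and replace or reconnect as needed.
- If those are fine, the sensor probably needs recalibrating. Confirm with an independent CO2 analyser, or compare dishes of fresh medium after two hours here and in another incubator.

Warn the other users and move anything still attached into fresh, equilibrated medium in a working incubator. The hESCs are probably lost, but if they're precious, spin the clumps gently and replate on fresh feeders with 10 µM Y-27632. Save your next vial until you have new feeders settled in an incubator with verified CO2.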